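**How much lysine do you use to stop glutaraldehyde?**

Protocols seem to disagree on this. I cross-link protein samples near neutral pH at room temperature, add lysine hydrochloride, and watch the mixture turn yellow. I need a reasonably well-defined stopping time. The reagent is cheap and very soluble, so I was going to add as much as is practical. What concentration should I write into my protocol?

**Best answer:** More can be slower, because the hydrochloride adds salt along with the amine, and salt seems to hinder this reaction. For roughly 15 mM glutaraldehyde in weak buffer, begin with 50 mM for 30 minutes and then wash. That number is only lightly supported, so test it.

Using pH-adjusted stock and your real reaction conditions, make clear replicate mixtures at 20, 50, 100, 150 and 200 mM. Also try 50 mM with 150 mM NaCl. If the NaCl drags that curve toward the 200 mM one, salt is involved. Make sure the pH stays put.

Track blank-subtracted absorbance at 437 nm every five minutes to 30 minutes, then at one and 24 hours. Divide all readings by the final absorbance that the high doses share, and keep the dose that gets furthest within your sample's time limit. Comparing only final readings would hide the speed differences.

Afterward, verify that your washed material stops changing. Yellowing is an indirect signal, so believe a direct aldehyde assay if it disagrees.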